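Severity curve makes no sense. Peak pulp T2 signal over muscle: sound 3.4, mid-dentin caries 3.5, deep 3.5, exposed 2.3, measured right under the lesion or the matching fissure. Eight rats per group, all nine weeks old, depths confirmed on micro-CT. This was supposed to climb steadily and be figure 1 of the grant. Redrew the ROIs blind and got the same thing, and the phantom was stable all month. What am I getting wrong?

Your checks make a measurement error unlikely, and the weak point is the expectation of a steady climb. In young rat molars, advancing inflammation tends to widen the bright area without raising its peak.

- The plateau is plausible because sound pulp horns are already bright without inflammation, and mid-dentin caries looks much the same. Under deep lesions the brightness spreads through the coronal pulp, which a peak can't capture.
- The drop with exposure most likely marks the worst inflammation, possibly through reduced free water. Necrosis, debris or air may contribute, but the pulp beyond the dark zone can still be viable.
- Reactionary dentin under deep lesions could also hide a small rise by adding dark tissue to those voxels.

Overlay the micro-CT to check that the ROIs contain pulp space, and look for periapical bone loss in the exposed group, which would support necrosis. Then measure coronal and root pulp separately, keeping local peaks because stray dentin drags means down. For spread, try the fraction of coronal pulp above a muscle-normalized threshold set from your sound teeth, scoring dark zones separately. That measure isn't validated, so check it with H&E and CD68 on three or four teeth per group. If you have no tissue, contrast-enhanced T1 in a few rats would show whether the exposed pulp is perfused.

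For figure 1, plot peak and bright fraction for individual animals by lesion depth beside matching images and histology. If they agree, you can say that brightness spreads under deep caries and a focal dark zone marks severe inflammation at exposure. Detecting earlier inflammation with T2 mapping or contrast then makes a natural aim.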